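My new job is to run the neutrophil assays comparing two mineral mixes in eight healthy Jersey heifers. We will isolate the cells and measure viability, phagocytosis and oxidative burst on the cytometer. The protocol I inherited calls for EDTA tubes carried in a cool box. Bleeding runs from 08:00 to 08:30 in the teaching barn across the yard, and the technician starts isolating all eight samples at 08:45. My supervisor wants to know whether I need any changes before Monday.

The thing I would worry about with cattle neutrophils is a long wait in the tube. When blood is collected in the morning and refrigerated until evening, many of the cells enter apoptosis despite the cold, and their oxidative burst weakens. That is why distant farms need transport arranged so that isolation begins within three hours of the first sample.

Here the first tube is drawn at 08:00 and isolation begins at 08:45. Our oldest blood will be 45 minutes old and our youngest 15, so the storage problem does not arise. I have no reason to hire a courier, divide eight animals into batches or move a centrifuge into the barn. The EDTA tubes can stay too, since citrate would offer no clear gain in viability.

I will follow the inherited protocol, alternating the two diets through the chute and noting collection times as usual. We will run the normal annexin V and propidium iodide viability stain, use the same assay medium throughout, and compare the diets. I will tell my supervisor that Monday can go ahead unchanged.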